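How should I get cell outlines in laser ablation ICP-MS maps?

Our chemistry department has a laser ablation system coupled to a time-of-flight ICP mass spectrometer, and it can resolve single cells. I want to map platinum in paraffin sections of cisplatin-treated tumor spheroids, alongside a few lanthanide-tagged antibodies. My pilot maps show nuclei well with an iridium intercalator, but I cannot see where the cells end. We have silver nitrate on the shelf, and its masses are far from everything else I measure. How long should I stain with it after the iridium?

Leave the silver out. Applied after an iridium intercalator, it can form flakes containing both metals, even at 10 µM for five minutes. This happens on the slide, so neither your choice of instrument nor the gap between masses protects you. Flakes could be segmented as nuclei, and you would then assign platinum to cells that do not exist. Ignoring the silver channel later would leave the false iridium behind.

Get the outlines from antibodies instead:

1. Include cytoplasmic, membrane and matrix markers that together cover your spheroids. Pan-cytokeratin, CD44 and fibronectin are reasonable candidates.
2. After antibody incubation, wash twice in Tris-buffered saline (TBS), and apply the intercalator for ten minutes.
3. Wash for five minutes in TBS, dip briefly in doubly distilled water, and dry overnight at room temperature.
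4. For each outline map, calculate (intensity − low)/(high − low), taking its 0.5th percentile as low and its 99.5th as high.
5. Clip to between zero and one, average the maps that stained well, and segment using that average together with the nuclear map.
6. Overlay the channels to look for shared flakes, and calculate Pearson correlations between per-cell means. Iridium should track a separate nuclear label, such as a tagged histone H3 antibody. Look up any surprising correlation in the images.

The incompatibility is a bench observation, and its severity, dependence on concentration and mechanism are unsettled. Chloride from TBS may contribute, but neither removing it nor diluting the silver further is a proven cure.

If you cannot do without silver, first stain spare sections with iridium only, silver only and both. Wash with water before the silver and start near 10 µM. Proceed only if the combination gives no flakes and preserves the nuclear pattern. Good outlines are insufficient evidence, because silver still stains whole cells when flakes are present.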